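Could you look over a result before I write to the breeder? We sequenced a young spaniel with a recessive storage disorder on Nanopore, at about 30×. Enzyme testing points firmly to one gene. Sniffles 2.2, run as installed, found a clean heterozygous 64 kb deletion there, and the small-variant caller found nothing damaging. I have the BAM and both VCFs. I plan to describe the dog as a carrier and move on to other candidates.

Call the genotype undetermined for now. Sniffles can get one deletion right yet discard a larger one on the other chromosome, because candidates over 50 kb face a coverage filter that uneven depth can trip. Plot binned depth over the gene and a few megabases each side. Copy number is twice local depth divided by the diploid baseline. Rerun with `--long-del-coverage 1.5`, confirming new calls against depth and junction reads. Look for raised depth too, since large gains can stay uncalled after tuning and realignment. Write "carrier" only if the other exons have two copies and nothing credible emerges.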